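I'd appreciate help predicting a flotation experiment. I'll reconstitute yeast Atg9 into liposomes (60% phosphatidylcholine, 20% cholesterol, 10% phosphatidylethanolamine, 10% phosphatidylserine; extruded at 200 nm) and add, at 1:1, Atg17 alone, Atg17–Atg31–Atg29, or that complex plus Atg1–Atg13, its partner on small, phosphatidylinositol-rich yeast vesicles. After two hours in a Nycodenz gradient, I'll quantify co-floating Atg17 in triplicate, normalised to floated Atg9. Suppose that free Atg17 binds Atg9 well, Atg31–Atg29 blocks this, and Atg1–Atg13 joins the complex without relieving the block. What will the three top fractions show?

Flotation reports any connection to a liposome, so the question is whether Atg1–Atg13 gives blocked Atg17 another way up. Both proteins can associate with membranes, and direct lipid binding could carry the whole complex to the top, mimicking relief of the block. For that to mislead you, a substantial share would have to stay attached throughout the two-hour spin. Their membrane binding is favoured by high curvature and phosphatidylinositol-containing lipids, as on the small yeast vesicles. Your liposomes are extruded at 200 nm, lack phosphatidylinositol, and consist mostly of phosphatidylcholine and cholesterol, with only 10% phosphatidylserine. They offer few packing defects and modest charge, so I'd expect little carriage by this route at physiological salt.

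Another possible bridge is the Atg13 HORMA domain, which can bind the Atg9 N-terminal region if your constructs include both. That contact would also have to persist as the liposomes rise away from free protein. With a 1:1 input and only part of the Atg9 facing outward, I'd consider a small increment more likely than recovery to the level of free Atg17, although this is the less certain of the two estimates.

You should therefore see high, low and low Atg17 signals, with comparable floated Atg9 throughout. Atg17 alone will co-float strongly, Atg17–Atg31–Atg29 will give much less, and the complex with Atg1–Atg13 will stay near that reduced level. Most of the blocked complex, including its Atg1–Atg13, should remain in the bottom fractions.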